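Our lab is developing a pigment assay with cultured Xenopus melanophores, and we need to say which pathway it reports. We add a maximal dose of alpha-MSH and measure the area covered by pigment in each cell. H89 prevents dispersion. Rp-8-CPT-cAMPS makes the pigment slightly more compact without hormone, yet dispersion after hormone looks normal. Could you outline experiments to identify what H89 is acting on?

It may well be acting on PKA. Alpha-MSH raises cAMP, which competes with your Rp inhibitor but not with H89. Searching elsewhere now risks discarding the right kinase.

Put most of your effort into a hormone dilution series at constant inhibitor concentration. Include a three- to fourfold dilution, and continue downward if that is still saturating. Work where vehicle cells retain obvious dispersion. Since the inhibitor compacts resting pigment, calculate each gain in area against hormone-free cells treated identically. Present the strong and weak doses together.

Next, use biosensors to establish whether cAMP and PKA activity rise ahead of dispersion, and block PKA independently with PKI, which binds the catalytic subunit. Credit PKA if the timing, the diluted-hormone result and PKI all agree.

I am extrapolating from limited T cell pharmacology, so check that PKA really breaks through the Rp inhibitor at maximal hormone. Dispersion with PKA silenced would justify seeking another target.

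If you later assay Gi-linked receptors, measure cAMP there too. In CEM T cells, the Gi agonist CXCL12 actually causes a swift increase, mediated partly by calcium.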